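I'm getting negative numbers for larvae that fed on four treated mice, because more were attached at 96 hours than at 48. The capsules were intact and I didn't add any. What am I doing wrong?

You're most likely missing larvae at 48 hours. They're still small then and hide in fur, skin folds and under the capsule rim, whereas by 96 hours any that have taken blood are easier to see. Some may also have been loose at 48 hours and attached later. On treated mice, where dead larvae stay attached and few drop off, a small undercount is enough to make the difference negative.

The underlying problem is using subtraction to measure feeding. It mixes counting error and late attachment with detachment, so the count can rise even while some larvae feed and leave. A larva that disappears may also have died without feeding. Instead, put the same known number in each capsule, collect detached larvae daily until none remain (removing stragglers around day 7), and classify each as engorged or unfed, and live or dead. House mice singly over water if larvae can leave the capsules. Report live engorged larvae as a proportion of those applied, and keep them to check molting. Efficacy is 100 × (C − T) / C, where C and T are the mean numbers recovered fully engorged per control and treated mouse.

To tell the two causes apart, have a colleague independently recount a few mice at 48 hours and note any loose larvae. Removing unattached larvae at 24 hours eliminates late attachment.

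For this run, keep the raw counts, and don't zero or exclude those four mice. The same error probably affects the others and tends to inflate efficacy. If you still have the capsule contents, count the engorged larvae there. Otherwise, report attachment only and repeat the feeding measurement.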